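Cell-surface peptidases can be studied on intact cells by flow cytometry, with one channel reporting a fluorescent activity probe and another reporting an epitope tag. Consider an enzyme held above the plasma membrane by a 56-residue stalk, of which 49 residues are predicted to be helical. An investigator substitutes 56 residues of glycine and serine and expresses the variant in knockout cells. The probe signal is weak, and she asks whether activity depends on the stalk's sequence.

The substitution has altered geometry along with sequence. Each helical residue spans about 1.5 Å, compared with up to 3.5 Å in a flexible chain. An equal-count linker can therefore be too long, and one half its size may work where it fails.

The remedy is to compare minimal, intermediate and full-count linkers, here 5, 28 and 56 residues. Choose the intermediate at 50–60% of the native count, or estimate it as (1.5 × helical residues ÷ 3.5) + nonhelical residues. Both rules rest on little evidence, so the series itself must decide.

Run each variant beside wild type and normalize probe signal to surface tag. Because surface staining misses protein held inside the cell, also measure lysate activity per unit of enzyme and look for endoplasmic reticulum retention.

Judge the sequence by the most active replacement. A single full rescue shows it to be dispensable for activity in this system, although stability and assembly need their own tests. If every linker falls short, sample further lengths near the best before drawing a conclusion.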